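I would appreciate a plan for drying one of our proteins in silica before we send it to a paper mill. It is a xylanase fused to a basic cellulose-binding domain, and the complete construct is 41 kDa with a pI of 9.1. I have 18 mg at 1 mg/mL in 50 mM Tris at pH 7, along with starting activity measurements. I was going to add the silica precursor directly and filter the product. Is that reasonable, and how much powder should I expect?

Yes, go ahead in Tris. That buffer can fail when the protein as a whole is acidic or near neutral, even if one domain is basic. Your complete construct has a pI of 9.1, so it is the kind of protein the standard conditions suit, and there is no reason to change them.

Begin with the routine 1 mL check and a protein-free blank. Add prehydrolysed tetraethyl orthosilicate at 1:50, leave it for an hour, centrifuge at 14,500 × g and wash with water. Confirm that little protein remains in the liquids.

Then treat the rest, collect it on a 0.7 μm glass-fibre filter and assay the filtrate. Wash the solid and let it dry for 24–48 hours. The remaining 17 mg should make roughly 40–60 mg of powder.

Before shipping, incubate 1 mg for an hour in 0.5 mL of your Tris buffer plus 0.5 mL of 190 mM sodium fluoride at pH 2.9, taking hydrofluoric acid precautions. Exchange the buffer, then measure recovered protein and xylanase activity against your starting values.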